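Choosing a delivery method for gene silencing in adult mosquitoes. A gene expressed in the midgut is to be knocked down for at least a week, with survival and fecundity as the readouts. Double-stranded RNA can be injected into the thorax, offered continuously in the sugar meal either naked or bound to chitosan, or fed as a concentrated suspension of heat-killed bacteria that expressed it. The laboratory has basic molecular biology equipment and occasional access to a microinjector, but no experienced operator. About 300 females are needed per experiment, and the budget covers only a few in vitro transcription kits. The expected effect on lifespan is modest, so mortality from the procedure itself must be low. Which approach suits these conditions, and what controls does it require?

I would feed heat-killed bacteria, since this is cheap for 300 females and avoids injection injury. Oral knockdown is variable, so pilot it first.

Use E. coli HT115(DE3) carrying a 300 to 500 bp fragment in L4440. Induce at OD600 0.4 with 0.4 mM IPTG for four hours, heat-kill, and confirm sterility and intact dsRNA. Try OD 1, 5 and 10 in 10% sucrose, replaced daily, with separate water in every cup, including controls. Dense suspensions can deter feeding, and thirst or starvation would distort both readouts. Water may reduce the dose taken, so confirm knockdown with it present.

The controls you need are:

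- Bacteria expressing GFP dsRNA at the same density provide the main comparison.
- Sucrose without bacteria reveals the carrier's own cost.
- Dyed meals in spare cups show whether intake is comparable.
- Midgut qPCR on days 3, 7 and 10, with primers outside the fragment, confirms lasting knockdown.
- A second, non-overlapping fragment checks specificity.

Use several cups per treatment across three independent cohorts, and count eggs only from fully engorged females.

If the bacteria shorten life or silence poorly, try chitosan-bound dsRNA, extracting the RNA from the same bacteria to spare your kits. Naked dsRNA is readily degraded in the gut, so it is the weakest choice. Injection is best for a small validation group, or as the fallback if feeding fails. Use about 0.5 µg per female, after practising until over 90% survive buffer injections.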